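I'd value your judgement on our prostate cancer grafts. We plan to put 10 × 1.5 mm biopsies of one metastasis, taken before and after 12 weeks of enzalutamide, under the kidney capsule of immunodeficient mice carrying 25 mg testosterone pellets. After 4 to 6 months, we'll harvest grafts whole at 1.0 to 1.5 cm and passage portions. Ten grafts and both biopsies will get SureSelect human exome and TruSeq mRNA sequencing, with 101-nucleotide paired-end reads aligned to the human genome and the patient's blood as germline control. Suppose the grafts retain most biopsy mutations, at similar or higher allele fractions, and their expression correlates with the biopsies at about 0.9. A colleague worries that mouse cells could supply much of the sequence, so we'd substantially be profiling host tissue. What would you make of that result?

Harvesting grafts whole brings along mouse stroma, vessels and perhaps adherent kidney. Human exome baits capture conserved mouse exons, mRNA selection does not distinguish species, and some mouse reads will align to the human genome. Host sequence will therefore be present.

If it dominated the aligned data, however, it would dilute the patient's mutations at conserved sites and pull expression towards stroma or kidney. Instead, allele fractions hold or rise, as expected when human stroma is lost and tumour supplies most of the aligned reads. The correlation of 0.9 agrees, although it is weaker evidence because broadly expressed genes inflate it. Even a small mouse contribution can create false graft-only variants, which the patient's blood will not filter out.

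The testosterone pellets also do more than support engraftment. They restore androgen signalling, so grafts from the post-enzalutamide biopsy may lose some treatment-induced expression. That limits conclusions about androgen-responsive genes but does not make the tissue any less human.

The result would indicate that the grafts are faithful to the patient's tumour overall and that the profiles predominantly represent human cancer cells. The colleague's concern is not supported at that scale. Aligning to a combined human and mouse reference would quantify the host share and should precede any claim of newly acquired mutations.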